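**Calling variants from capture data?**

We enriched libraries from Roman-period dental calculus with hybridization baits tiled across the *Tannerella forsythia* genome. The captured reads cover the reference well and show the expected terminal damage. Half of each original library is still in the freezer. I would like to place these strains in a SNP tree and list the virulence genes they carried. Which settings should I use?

**Best answer**

Your baits came from one species, but calculus holds several related ones. Ancient samples often contain *Candidatus* Tannerella abscondita, whose DNA can bind those baits, map to *T. forsythia* and show authentic damage. It lacks prtH and forsylisin, so it resembles a divergent strain that had yet to gain virulence. Variant settings cannot settle which species you have.

Shotgun sequence the unenriched libraries, since capture underrepresents whatever the baits omit. Assemble and bin each sample separately, keeping genomes at least 50% complete with under 10% contamination. Cluster them at 95% average nucleotide identity, for example in dRep, together with isolates and ancient and modern assemblies from across *Tannerella*. Check that the clusters form clades in marker gene trees.

Then map your captured reads against one representative of every cluster simultaneously, flag mixtures, and build a SNP tree for each species. Assignments remain provisional for samples that fail to assemble. Confirm missing genes with the shotgun reads, remembering that AT-rich genes can drop out of ancient DNA regardless.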